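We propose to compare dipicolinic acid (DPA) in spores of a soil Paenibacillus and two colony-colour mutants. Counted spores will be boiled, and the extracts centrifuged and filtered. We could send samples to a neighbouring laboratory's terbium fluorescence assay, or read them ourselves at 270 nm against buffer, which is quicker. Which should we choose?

Review: Scattering by leftover spores is the customary objection, but filtration disposes of it.

The quicker option identifies a compound merely by where it absorbs. In biological mixtures, other molecules responding in the same band can impersonate a missing target, much as a chloroplast's natural green rim can impersonate a fluorescently tagged protein. Here, soluble absorbers would pass the filter and inflate apparent DPA, perhaps hiding a deficiency.

Choose terbium. Clostridium difficile spores nearly lacking DPA can show high A270 even unboiled, so matching wild type proves little. For Paenibacillus, that is only a suspicion, which paired samples should settle. From each preparation, send supernatants of equal aliquots kept for an hour at boiling and at 37°C. Request readings with and without terbium, plus standards and spike recovery, and compare strains on the boiled minus unboiled DPA per spore.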